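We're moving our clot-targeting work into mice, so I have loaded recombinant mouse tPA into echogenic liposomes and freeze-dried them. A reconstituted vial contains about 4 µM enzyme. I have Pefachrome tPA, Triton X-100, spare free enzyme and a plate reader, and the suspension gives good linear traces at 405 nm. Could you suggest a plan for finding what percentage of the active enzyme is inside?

Build the assay around protection from the inhibitor PAI-1. Enclosed tPA in these liposomes can still cleave small substrates, so simply reading with and without Triton could count it as external. PAI-1 is a protein and stays out.

1. Prepare four equal-volume tubes of liposomes, with buffer (A), PAI-1 (B), 0.5% Triton (C), or both (D).
2. Allow five minutes for Triton, then five for active PAI-1 at a two- to fourfold molar excess.
3. Dilute into the linear range in buffer with 1 mg/mL BSA, add substrate to 1 mM, and record blank-corrected initial slopes.
4. Report 100 × B/A as enclosed, with 100 × D/C as background.

Activity left in B may resemble failed inhibition, but it is your measurement, provided D falls well below it and extra PAI-1 leaves it unchanged. Confirm that your inhibitor nearly abolishes free mouse tPA activity.

Findings differ between labs, so check substrate access too. Correct C for Triton's effect on free enzyme. If it still clearly exceeds A, use 100 × [1 − (A − B)/C] with that corrected value.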